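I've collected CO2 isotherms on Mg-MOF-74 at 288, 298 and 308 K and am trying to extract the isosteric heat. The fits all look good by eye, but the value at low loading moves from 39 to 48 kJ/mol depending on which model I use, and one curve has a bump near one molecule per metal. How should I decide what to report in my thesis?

I'd report the dual-site Langmuir result, provided it agrees with a model-free calculation, and quote the model dependence as an uncertainty. Mg-MOF-74 has strong metal sites and weaker secondary sites, so two sites are physically justified. Published low-loading values are mostly in the low to upper 40s in kJ/mol, so the literature won't choose for you.

1. Fit all three temperatures together, with shared site capacities and one adsorption energy per site. Expect a strong-site capacity near, or somewhat below, one CO2 per metal, about 8.2 mmol/g.
2. Inspect residuals against log pressure. Linear plots hide the steep initial region that controls your answer. Reject models with systematic errors there.
3. Interpolate the raw data at fixed loadings and plot ln p against 1/T. The slope multiplied by minus R gives the heat. Use only loadings measured at all three temperatures.
4. Check the bump against that curve. The heat should fall as the metal sites fill, so a peak in just one model is probably a fitting artifact. If it is in a raw isotherm, repeat that run with longer equilibration.

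Quote the plateau value over a stated range, such as 0.2 to 0.6 CO2 per metal, rather than extrapolating to zero, and put the other fits in an appendix. If the methods still disagree, add low-pressure points and a warmer isotherm, since a 20 K span magnifies small errors.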